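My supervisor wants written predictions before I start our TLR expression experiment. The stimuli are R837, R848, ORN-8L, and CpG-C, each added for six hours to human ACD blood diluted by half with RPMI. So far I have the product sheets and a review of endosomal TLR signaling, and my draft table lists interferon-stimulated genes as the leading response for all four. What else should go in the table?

That draft probably names the wrong dominant program in two rows. Add a column for chemistry, and base each prediction on your matrix and timing.

CpG-C and ORN-8L are oligonucleotides. Although they induce interferon in isolated mononuclear cells, you should predict mainly IL-1/NF-κB genes under your conditions, such as IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. Do not promise even a secondary interferon signature. Plasma may change how oligonucleotides behave, but that explanation is unproven.

R837 and R848 are small molecules, and they do induce interferon in this preparation. Keep IFIT1, ISG15, MX1, and RSAD2 for those rows, and add inflammation for R848.

Published experience is sparse and mixed, and another anticoagulant, dose, or incubation time could change the answer. Test your table with a dose series of each oligonucleotide in blood and mononuclear cells from the same draw. Use endotoxin-tested stocks, with R848 and IFN-α as positive controls. For each gene set separately, report the percentage that at least doubles over the donor's untreated sample.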